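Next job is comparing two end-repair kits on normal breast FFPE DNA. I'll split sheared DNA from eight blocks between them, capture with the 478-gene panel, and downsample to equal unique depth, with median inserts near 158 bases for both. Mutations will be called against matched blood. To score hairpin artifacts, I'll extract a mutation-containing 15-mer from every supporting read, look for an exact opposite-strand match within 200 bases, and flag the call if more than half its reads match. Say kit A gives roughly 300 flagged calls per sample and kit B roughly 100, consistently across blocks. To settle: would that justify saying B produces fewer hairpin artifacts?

The detail to weigh is the 200-base window, since a palindromic partner farther away would go unflagged. These artifacts arise when a single-stranded end folds back onto a nearly complementary stretch of the same fragment, and end repair copies that stretch into the other arm. The partner therefore has to lie within the original molecule. With median inserts near 158 bases, a 200-base search should cover most such events, although a few from longer fragments may escape.

For those misses to erase a threefold difference, B would need roughly 200 more undetected calls per sample than A, all with distant partners. Both kits receive the same sheared DNA and give similar insert sizes, so there is no reason to expect that. Chance matches are negligible too. There are about a billion possible 15-mers and only a few hundred positions to search, and any repetitive sequence is shared between the arms.

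Splitting each block controls for fixation damage, equal unique depth gives comparable opportunity to detect artifacts, and matched blood removes germline variants. Normal breast should contribute few real somatic mutations, and very few of those would meet the hairpin criterion.

So yes, that result would justify saying B produces fewer hairpin artifacts, with about two-thirds fewer flagged calls under these conditions. I'll report the eight paired counts and the mean within-block ratio with its confidence interval, treating the block as the replicate.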